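A yeast geneticist would naturally assume that an uncut plasmid, needing no repair, is a fair control in any repair mutant. Yet one bearing telomere repeats can yield few or no colonies when nuclear Pif1 helicase is deficient, probably because the repeats hinder its maintenance. Divide by a reduced count, and repair looks better than it is.

Similarly, people using exon arrays expect that subtracting a whole gene's change leaves only splicing. But some algorithms overstate that change, so exons in falling genes look preferentially included. In each case, the thing we correct by has a response we never allowed for.

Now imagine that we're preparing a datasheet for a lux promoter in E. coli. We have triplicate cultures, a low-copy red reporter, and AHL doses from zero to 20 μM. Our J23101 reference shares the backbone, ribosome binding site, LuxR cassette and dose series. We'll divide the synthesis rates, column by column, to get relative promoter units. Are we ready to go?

Look underneath the fraction bar. For the uncut plasmid or the gene estimate, read J23101. For the mutation or the algorithm, read induction. If induction depresses J23101, our datasheet will promise more than the promoter delivers, with a misshapen curve besides.

Analogy can't tell you that it does. You have to know that LuxR plus AHL can repress this supposedly constitutive promoter, by something like three-quarters at our top dose, although the evidence is narrow. So change the layout. Keep LuxR in the reference, give it solvent without AHL, and use that single rate for every column. Keep a few dosed reference wells, solely to estimate repression as one minus their rate over the undosed rate.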